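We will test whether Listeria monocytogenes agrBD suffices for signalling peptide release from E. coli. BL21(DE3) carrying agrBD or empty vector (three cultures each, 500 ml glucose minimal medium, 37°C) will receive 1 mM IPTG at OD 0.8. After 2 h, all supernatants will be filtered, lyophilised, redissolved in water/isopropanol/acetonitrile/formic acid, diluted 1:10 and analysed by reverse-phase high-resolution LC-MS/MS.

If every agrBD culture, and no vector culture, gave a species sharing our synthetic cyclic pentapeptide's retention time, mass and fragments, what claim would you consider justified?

A host product, medium component or preparation contaminant would have to match the standard in retention time, accurate mass and fragmentation while appearing only in agrBD cultures. Since the vector cultures share the host, medium, IPTG and processing, that explanation is very unlikely.

Ring chemistry sets a narrower limit. A pentapeptide thiolactone with a free amino group on its N-terminal cysteine can readily rearrange near neutral pH into an amide-linked ring of identical mass. The two forms should generally separate chromatographically, so the match identifies whichever form the standard contains when injected. This matters for naming the linkage, but either form would demonstrate AgrD processing and cyclisation.

Some peptide could also escape from damaged cells after induction. Extensive lysis is unlikely within two hours, although sensitive MS could detect modest leakage, so the result would not define an export mechanism.

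The justified claim is that agrBD expression suffices, in E. coli under these conditions, for production and release into the supernatant of a cyclic pentapeptide matching the synthetic standard. No other Listeria gene is required, although host proteases or transport functions may contribute. Signalling activity would need a reporter assay, and calling the product a thiolactone would require confirming that linkage in the standard.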